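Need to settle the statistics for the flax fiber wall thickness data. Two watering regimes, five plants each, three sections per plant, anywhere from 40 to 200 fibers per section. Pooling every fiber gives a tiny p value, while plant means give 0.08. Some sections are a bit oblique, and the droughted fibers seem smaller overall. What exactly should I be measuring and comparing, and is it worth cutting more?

Compare plants, with five per treatment. Watering was applied to plants, so pooling fibers is pseudoreplication, and 0.08 is the relevant result, assuming they were potted separately. It leaves the effect uncertain. More sections will probably add little, whereas more plants would help.

I would tidy up the measurements first:

1. Compare the same stem position and developmental stage, well below the snap point, because flax walls continue thickening as they mature. Select about 30 to 50 fibers per section systematically, blind to treatment.
2. Deal with obliquity, which inflates areas and stretches thickness along the tilt. Measure thickness perpendicular to the direction of stretching, and exclude badly oblique sections by a fixed rule. For a round stem, a long to short axis ratio above 1.1 indicates roughly 25 degrees of tilt.
3. Keep absolute wall thickness as the primary outcome, but also trace the cell and lumen outlines. Calculate wall area and its fraction of total cell area. That fraction is largely unaffected by tilt and helps distinguish smaller fibers from fibers with proportionally less wall.
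4. Average within sections, then within plants, and use Welch's t test. Plot all ten plant means and report the difference with its 95% confidence interval, with cell size and wall fraction as secondary outcomes.

A mixed model with sections nested within plants is a good alternative, although it should give a similar answer. It is most useful if you want to add fiber diameter and ask whether walls differ at a given cell size. Report the unadjusted result too, since drought may itself change size.

Recut only where a plant lacks usable transverse sections. If the conclusion matters, run a new experiment sized from your between-plant standard deviation and the smallest difference worth detecting. For 80% power, you need about nine plants per group for a difference of 1.5 standard deviations, or 17 for one. Fix that number before starting.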